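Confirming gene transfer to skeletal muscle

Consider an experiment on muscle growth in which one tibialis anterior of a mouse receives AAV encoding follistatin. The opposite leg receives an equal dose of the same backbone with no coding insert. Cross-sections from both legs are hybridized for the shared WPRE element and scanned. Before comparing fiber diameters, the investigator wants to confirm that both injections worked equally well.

Expect the control leg to look fainter even after an equally good injection. Transcripts lacking an open reading frame tend to remain as dots, while coding transcripts spread through the cell, so brightness partly reports RNA handling. Instead, outline the region containing labeled fibers, including those with only puncta, and divide its area by the whole muscle area across serial sections. Measure tissue vector DNA if equality must be quantified. This expectation rests on sparse evidence from neurons, so verify the two patterns in muscle under high magnification.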